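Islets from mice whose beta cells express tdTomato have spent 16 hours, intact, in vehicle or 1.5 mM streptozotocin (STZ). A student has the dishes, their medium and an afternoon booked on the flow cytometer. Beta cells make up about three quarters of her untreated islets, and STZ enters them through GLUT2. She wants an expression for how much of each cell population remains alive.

Suppose a cell type starts as fraction f and survives with probability s. Pool medium with dispersed islets and add viability dye. Given similar recovery, that type's living share of all cells, dead included, is f × s. Vehicle supplies f, so relative survival = treated living share / vehicle living share.

GLUT2 suggests setting non-beta survival to one, predicting a quarter alive. But selectivity is narrow: around 1 mM mainly kills beta cells, while 1.5 mM can kill almost everything. These thresholds rest on limited evidence, so calculate both survivals at 0.5, 1.0 and 1.5 mM.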